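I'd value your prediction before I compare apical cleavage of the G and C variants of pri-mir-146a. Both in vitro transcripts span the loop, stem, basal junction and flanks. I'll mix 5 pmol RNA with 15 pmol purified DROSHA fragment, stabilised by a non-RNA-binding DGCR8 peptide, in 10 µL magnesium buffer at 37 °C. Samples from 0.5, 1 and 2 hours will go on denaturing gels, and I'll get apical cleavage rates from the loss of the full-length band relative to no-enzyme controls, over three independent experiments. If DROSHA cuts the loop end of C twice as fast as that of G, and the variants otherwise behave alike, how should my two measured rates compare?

Let's imagine that we finish with stable no-enzyme controls and tidy replicates, yet the variants look nearly alike despite a real twofold difference. Where could we have lost it? The controls show that RNA disappearance needs enzyme, but they cannot show where the enzyme cut.

Our substrate has two places for DROSHA to work. It can dock at the basal junction and make the normal cut, or dock at the loop end and make the apical cut. Either one removes a molecule from the full-length band. With threefold excess enzyme, the basal site is unlikely to starve the apical site of DROSHA, but both reactions still consume the same RNA.

If we call the basal rate b and the apical rate on G a, then G disappears at b + a and C at b + 2a. For the ratio to approach two, basal cleavage must be negligible. That is unlikely here, because the basal junction is DROSHA's normal recognition site and is intact. Lacking the RNA-binding part of DGCR8 makes apical cleavage more common, but it does not switch off basal cleavage. As illustrations, equal basal and apical rates on G give a ratio of 1.5, and a basal rate four times the apical gives 1.2. If most RNA is gone by 30 minutes, we could struggle to resolve even that.

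So we should expect C to disappear faster than G, but by less than twofold and possibly only slightly, because these are total cleavage rates. To recover the apical rates, we should identify the apical and basal products by size, ideally with end-labelled RNA, and quantify them separately, including earlier time points. Multiplying each total rate constant by the molar fraction of products that are apical, or comparing initial rates of apical product formation, should reveal the twofold difference.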